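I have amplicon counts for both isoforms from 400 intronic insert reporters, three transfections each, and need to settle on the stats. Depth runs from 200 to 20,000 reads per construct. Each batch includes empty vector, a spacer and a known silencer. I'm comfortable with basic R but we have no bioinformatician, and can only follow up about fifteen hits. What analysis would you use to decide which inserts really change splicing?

I'd use limma on log isoform ratios. It needs little R and shares variance information across constructs, which helps greatly with three replicates. Avoid Fisher or binomial tests on pooled reads, because they ignore transfection variability and make tiny changes significant at high depth.

For each construct and transfection, calculate log2((included + 0.5)/(skipped + 0.5)). Assuming most inserts are inactive and batches contain comparable mixes, subtract the batch median, since a single spacer is noisy and may have its own activity. If many inserts are active, subtract the spacer provisionally. Should it contain an intronic silencer, real silencers would look inactive and inert inserts would look like enhancers. So before picking hits that way, run it beside about six unrelated, length-matched spacers screened for intronic and exonic motifs, and correct for its offset from their average. Use the empty vector and silencer to check that each batch worked.

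Run lmFit on the resulting 400 by 3 matrix with an intercept-only design, then eBayes with trend set to each construct's mean log read depth, so shallow constructs can be treated as noisier. Get adjusted p-values from topTable. Even 200 reads gives a sampling error of at most about 3.5 percentage points, so keep those constructs, but flag any with very few reads for one isoform.

Call hits at a 5% false discovery rate with at least a 10 point change in inclusion and the same direction in all three transfections. Rank those by effect size, and choose fifteen covering different sequence families. Check them for newly created splice sites, then confirm by RT-PCR from fresh plasmid preps.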